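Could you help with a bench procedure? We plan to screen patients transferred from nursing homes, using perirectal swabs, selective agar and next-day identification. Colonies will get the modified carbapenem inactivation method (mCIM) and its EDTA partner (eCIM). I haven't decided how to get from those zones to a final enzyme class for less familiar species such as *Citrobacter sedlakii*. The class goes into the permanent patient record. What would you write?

Start from what the tubes contain, which is an enormous number of organisms able to grow. Under those conditions, slight activity per cell adds up to complete turnover. And when an additive stops the turnover, you can't tell whether it acted on the enzyme or on the organisms making it.

In your workflow, that could give someone a lasting metallo-β-lactamase (MBL) flag in error. A susceptible *C. sedlakii* whose only β-lactamase is the chromosomal class A enzyme SED-1 can use up the meropenem disk and read eCIM positive too. EDTA may be helping meropenem suppress the cells, though the evidence is limited.

I would have staff enter double positives as "carbapenemase and enzyme class unconfirmed", continue precautions, and order carbapenem and ceftazidime-avibactam MICs plus carbapenemase PCR. A resistant isolate with an MBL gene can be finalised.

For the others, require a second mCIM with imipenem and imipenem-relebactam disks. Recovery with relebactam indicates a probable serine enzyme, but judge it against serine and MBL controls, since there is no validated cutoff. Send ambiguous isolates for sequencing. State explicitly that low carbapenem MICs, negative PCR and ceftazidime-avibactam susceptibility can all occur with a true MBL, so precautions may be lifted only after the inhibitor work or sequencing is finished.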